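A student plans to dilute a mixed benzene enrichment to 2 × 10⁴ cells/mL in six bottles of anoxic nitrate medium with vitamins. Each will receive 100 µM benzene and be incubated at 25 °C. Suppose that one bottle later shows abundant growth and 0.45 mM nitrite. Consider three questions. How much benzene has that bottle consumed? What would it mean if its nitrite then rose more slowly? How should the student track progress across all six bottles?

The heavy dilution into medium with vitamins is the clue to all three answers.

1. How much benzene has been consumed? Probably little or none. Dividing 450 µM nitrite by 15, or by about 10 to allow for biomass, gives 30 to 45 µM. However, in the one enrichment and medium where this behaviour is known, cells multiply and nitrite reaches approximately 0.5 mM before benzene declines at all. Other community members may be feeding on the vitamins, but the early donor has not been established. The student should report nitrate-reducing activity and leave the nitrite unconverted.

2. What would a slower rise mean? It could mark the start of degradation. In that enrichment, nitrate initially disappears with no nitrite accumulating. Nitrite next rises one-for-one with nitrate loss while benzene stays constant. When benzene finally falls, nitrite continues upward at less than one-for-one, for reasons that remain unresolved. Subtracting the early nitrite and converting the rest therefore underestimates consumption severalfold. A low ratio of nitrite to nitrate consumed proves nothing alone, because it also occurs at the very beginning.

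3. How should progress be tracked? First, include a few bottles without benzene, keeping the inoculum and medium the same. Assay nitrite colorimetrically in both sets, and count a comparable rise as background. Next, measure benzene by gas chromatography from the start, with nitrate and nitrite from the same bottles. Plot these against each other, find the slowdown after the one-for-one phase, and verify that benzene loss begins there, without assuming that it must happen at 0.5 mM. Finally, group the bottles by degradation stage. Age and cell density are poor guides, since one replicate can finish in under four weeks while another has not begun after a month. For each bottle, the student should report consumption as the starting benzene minus the measured amount remaining.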